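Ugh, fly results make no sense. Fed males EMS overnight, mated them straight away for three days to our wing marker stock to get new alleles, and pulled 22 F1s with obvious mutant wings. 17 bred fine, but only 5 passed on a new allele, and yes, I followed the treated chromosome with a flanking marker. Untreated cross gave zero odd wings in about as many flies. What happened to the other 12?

Most likely they were mosaics, and 5 out of 17 is normal for EMS. Mating straight away samples treated mature sperm, where the damage affects one DNA strand and often becomes a mutation only during the embryo's early divisions. Wings and germline come from different nuclei, so a fly can have mutant wings and transmit nothing. Your clean control and flanking marker argue against stock background or losing the chromosome.

If you scored only a few offspring from those twelve, check 50 to 100 carrying the treated chromosome, since a partly mutant germline can transmit at low frequency. Otherwise, let them go and balance your five.

Keep the same protocol next time, and collect three to four times as many F1 candidates as you need alleles, breeding each separately.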